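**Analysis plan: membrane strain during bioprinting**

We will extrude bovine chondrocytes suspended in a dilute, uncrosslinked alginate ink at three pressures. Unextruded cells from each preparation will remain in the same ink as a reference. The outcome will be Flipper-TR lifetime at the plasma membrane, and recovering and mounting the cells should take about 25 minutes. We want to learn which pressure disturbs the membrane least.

Lifetime data arise from the packing of lipids around the probe, which changes as a membrane is stressed and relaxes. Live readings taken after 25 minutes could therefore miss the response. In prestained MCF-7 suspensions, a compression-induced increase survives prompt paraformaldehyde fixation and probably represents tension at the moment of fixing. Extruded chondrocytes may retain a comparable signal.

**Qualification.** Stained chondrocytes will be exposed to 1× or 0.5× PBS, with each sample divided for simultaneous live imaging and fixation. We will repeat this with ink present. The hypoosmotic group must read longer in both formats.

**Sampling.** Cells will be labelled before printing with 1 µM probe for 40 minutes at 37 °C. Aliquots taken one and eleven minutes after extrusion, unextruded references and osmotic controls will all receive 15 minutes in 4% paraformaldehyde at room temperature, followed by two PBS washes.

**Endpoint.** We will take the dominant component of a biexponential fit at the cell equator and divide it by the matched fixed reference value. No live calibration will be applied.

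**Decision.** If qualification succeeds, we will rank pressures by the one-minute ratio. Otherwise we will arrange live imaging at the nozzle.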